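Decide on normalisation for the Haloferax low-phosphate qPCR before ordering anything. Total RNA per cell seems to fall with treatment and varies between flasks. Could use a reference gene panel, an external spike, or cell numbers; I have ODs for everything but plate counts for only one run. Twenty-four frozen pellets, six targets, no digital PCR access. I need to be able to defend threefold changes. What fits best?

Use an external RNA spike and express results per OD unit harvested. That avoids assuming constant RNA per cell, whereas reference genes could all fall together and hide a global change.

Buy or transcribe an RNA absent from Haloferax, and add the same amount to every pellet with the lysis buffer, aiming for a Ct near 20. Divide each efficiency-corrected target quantity by the spike quantity, then by OD times harvested volume. Use random hexamers, DNase thoroughly and include no-RT controls. Avoid normalising to genomic DNA, because Haloferax is polyploid and loses genome copies during phosphate starvation.

The weak point is that OD per cell can change with cell size and shape. Check CFU per OD in both conditions using the run with plate counts. If they agree within about 30%, that is small beside a threefold effect. If they differ more, calibrate with chamber counts on fresh cultures, or report strictly per OD.

I would also order primers for three candidate references, keeping the most stable two as a cross-check and as your fallback if harvest volumes are uncertain. Threefold is about 1.6 cycles, which is defensible with at least three independent flasks per condition and confidence intervals. Report total RNA per OD too, so readers can distinguish specific regulation from the general decline.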